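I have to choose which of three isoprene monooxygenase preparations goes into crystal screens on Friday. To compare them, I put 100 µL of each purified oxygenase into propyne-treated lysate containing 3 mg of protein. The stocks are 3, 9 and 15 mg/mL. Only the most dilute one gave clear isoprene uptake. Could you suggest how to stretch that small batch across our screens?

Repeat the comparison before choosing. Your doses were 0.1, 0.3 and 0.5 mg per mg of lysate protein, and active oxygenase can already appear inactive at 0.25. The excess probably sequesters the lysate's partner proteins, lowering total turnover.

Dilute all three stocks to one concentration. Assay 0.075, 0.15, 0.3 and 0.6 mg of each with 3 mg of lysate protein. Subtract the rate of treated lysate alone, then compare rates per mg added within the proportional range. The best dose is poorly established and may differ between batches. Your larger batches may be perfectly usable.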